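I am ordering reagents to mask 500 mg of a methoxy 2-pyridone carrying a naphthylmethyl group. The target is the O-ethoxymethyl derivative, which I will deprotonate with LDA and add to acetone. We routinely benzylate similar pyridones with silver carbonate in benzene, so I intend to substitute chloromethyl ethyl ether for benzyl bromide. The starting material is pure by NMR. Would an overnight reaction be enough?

Order DIPEA and dry DMF instead. Your benzylation experience may not transfer, because chloromethyl ethyl ether can react entirely at nitrogen under silver carbonate conditions. Benzene tends to favour nitrogen even with the silver left out.

Take 50 mg into DMF at 0.3 M. Working in the hood, add DIPEA (2 equivalents) followed by the chloromethyl ether (3 equivalents), treating it as a volatile carcinogen. After 3 hours at room temperature, dilute with water and extract into ethyl acetate. Integrate the crude NMR, then run a silica column beginning with 9:1 hexanes/ethyl acetate.

About four parts O-ether to one part N-isomer is a reasonable hope, although precedent is sparse and your own ratio must decide whether to scale up. Keep the fraction whose protecting-group methylene carbon lies near 91 ppm. A value of 71–78 ppm points to nitrogen.

Make that assignment before using LDA. The N-isomer can produce a convincing anion colour without adding to the ketone, leaving you troubleshooting the wrong step.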